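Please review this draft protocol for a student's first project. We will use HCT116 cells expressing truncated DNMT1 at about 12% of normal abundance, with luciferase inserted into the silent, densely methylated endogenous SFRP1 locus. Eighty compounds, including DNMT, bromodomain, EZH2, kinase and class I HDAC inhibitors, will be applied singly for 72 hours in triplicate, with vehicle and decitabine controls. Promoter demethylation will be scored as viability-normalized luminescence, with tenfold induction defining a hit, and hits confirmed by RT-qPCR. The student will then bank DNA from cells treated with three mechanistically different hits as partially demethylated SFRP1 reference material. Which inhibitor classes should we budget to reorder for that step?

The reorder depends on which compounds actually remove methylation, since the banked DNA will retain that mark but none of the cells' chromatin or transcriptional state.

Some compounds stabilize luciferase, and toxicity can inflate a viability-normalized ratio, but RT-qPCR should reject most such artifacts. It cannot establish demethylation, however, because it measures expression just as the reporter does. Decitabine shows that demethylation can induce the reporter, without showing that every induction arises that way.

The truncated DNMT1 matters here. Besides sensitizing the cells to DNMT inhibitors, weakened maintenance can leave silencing more dependent on chromatin repression. Class I HDAC inhibitors could therefore pass your tenfold threshold and confirm by RT-qPCR while leaving promoter methylation essentially unchanged. EZH2 inhibitors also act on histones and are less likely to activate a densely methylated promoter alone within 72 hours. Bromodomain and kinase inhibitors may alter transcription, but neither class is a dependable demethylating agent. Indirect methylation loss is possible with so little DNMT1, although passive loss requires replication, which many of these compounds slow.

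DNMT inhibitors have a direct route, and 72 hours allows HCT116 cells enough divisions for partial demethylation at doses that preserve growth. Decitabine and azacitidine become incorporated into DNA and trap the enzyme, whereas a selective non-nucleoside DNMT1 inhibitor, if your library contains one, avoids that incorporation.

Choosing three hits for mechanistic diversity thus carries a substantial risk of banking DNA that is as methylated as the vehicle control under a label saying otherwise. Budget to reorder only DNMT inhibitors, drop the requirement for three different mechanisms, and call the screen's readout SFRP1 reactivation. Before labelling any batch as reference material, measure its promoter methylation against vehicle by quantitative bisulfite sequencing.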